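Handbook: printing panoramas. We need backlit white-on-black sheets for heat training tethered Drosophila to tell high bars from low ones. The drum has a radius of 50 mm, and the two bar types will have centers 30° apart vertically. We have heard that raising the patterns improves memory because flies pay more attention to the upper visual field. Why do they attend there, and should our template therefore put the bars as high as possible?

The black background is the detail that matters. On black, memory for high versus low bars is best when their average elevation is around +10°, so there is a peak to aim for. The benefit of raising such bars is not seen on white.

Where the image lands on the eye is responsible for some of the effect, if not all of it. With color bars, for instance, tipping the head up 20° impairs memory for a good layout. Attention is a less secure part of the story. Certain eye regions could attract more of it during learning, but flies could also learn equally well at different heights and differ in how well they show it. Design the sheet from the angles.

1. Aim for a mean elevation of +10°, with centers at +25° and −5°. The obvious symmetrical layout, +15° and −15°, risks understating memory. The +20° figure often used for raised patterns belongs to color learning.
2. Convert each angle with height = 50 mm × tan(elevation). The centers fall 23.3 mm above and 4.4 mm below eye level. Convert the edges separately, since the scale is not linear, and mark eye level on the back for mounting.
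3. Print a comparison sheet with bars of the same angular size, centered 13.4 mm above and below eye level. The +10° value applies to young females of one wild-type strain, and our stock needs its own check.
4. Bring each head to 0° under a scaled eyepiece, with the clamp held as in the rig. Otherwise the printed angles will not match those on the eye.
5. Alternate flies between sheets and compare preference after the heat stops. Neither heat avoidance nor untrained discrimination tells you that a layout supports memory.
6. If neither sheet works, print means from −20° to +30° in 10° steps, using a separate group for each to prevent carryover.
7. Verify the chosen sheet with new flies to guard against a chance result.

Send the +25°/−5° template and its symmetrical comparison to the printer, and order the full batch from whichever is verified.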